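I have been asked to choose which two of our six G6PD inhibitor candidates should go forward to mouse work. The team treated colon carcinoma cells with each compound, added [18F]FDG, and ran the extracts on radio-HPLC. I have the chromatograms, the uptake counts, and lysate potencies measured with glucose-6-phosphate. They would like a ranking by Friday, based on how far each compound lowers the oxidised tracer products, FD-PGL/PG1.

The ranking assumes that a better inhibitor gives a smaller peak, and I cannot assume even that direction. DHEA and G6PDi-1 can raise both FD-PGL/PG1 and uptake in cells where G6PD knockdown lowers the metabolite. Our potencies describe glucose-6-phosphate, and the fluorinated substrate may respond differently. I could end up discarding our best compound.

Here is what I need, with the first two items mattering most.

1. I will assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, with and without each candidate. I will start at 30 mM substrate and 0.6 mM NADP+ and follow absorbance at 340 nm. Weak oxidation of the analogue might appear only with drug present.
2. I will knock down G6PD and H6PD separately, blotting for both to choose the labelling time, probably near 72 hours. I provisionally expect G6PD loss to remove most of the peak and H6PD loss to do little. Agreement among drugs cannot replace this.
3. I will include DHEA and G6PDi-1 as unrelated references, adding drugs an hour before tracer and labelling for an hour in 1 g/L glucose.
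4. I will extract in cold 3:1 methanol and buffered saline, then run strong anion-exchange radio-HPLC with a phosphate gradient and enzymatically prepared standards. The lactone hydrolyses spontaneously, so I will pool it with the acid.
5. Counting peaks at least five times background, I will divide each area by their sum, then multiply by uptake per cell to estimate amounts.
6. I will inspect FDG-1-phosphate, since a parallel rise would suggest broader metabolic changes.

The evidence for this behaviour is thin, differs between laboratories, and lacks confirmation in animals, so our own controls must decide. On Friday I can offer a provisional ranking by native-substrate potency, but I will reject no candidate for enlarging the tracer peak.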